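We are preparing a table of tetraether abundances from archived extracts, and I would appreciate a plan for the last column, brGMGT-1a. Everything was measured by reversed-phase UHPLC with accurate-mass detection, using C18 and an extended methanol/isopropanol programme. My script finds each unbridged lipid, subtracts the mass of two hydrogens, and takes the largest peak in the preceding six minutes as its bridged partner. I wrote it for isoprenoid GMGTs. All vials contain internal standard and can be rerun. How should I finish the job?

Running that script unchanged would probably fill the column with zeros or unrelated signals. Its rule suits isoprenoids, whereas brGMGT-1a is expected immediately after its unbridged partner. Taking only the largest peak could also discard part of the target.

First, give this compound its own rule. Have the script locate brGDGT-1a (1022.010) and collect all 1019.994 peaks in the subsequent minute, at about 3 ppm. Allow for twin apexes some 0.4 and 0.7 minutes later, and flag matches elsewhere for inspection.

Next, rerun vials to obtain MS/MS of each candidate. The script cannot distinguish brGDGT-1b by mass, but that lipid easily drops a full alkyl chain, which the bridged molecule resists.

Before processing the archive, calibrate the rule with a well-characterised brGMGT extract, checking its pattern in normal phase too. The delays are not established across methods or for more methylated homologues.

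Finally, combine the two validated peaks, including protonated, ammoniated and sodiated ions, and scale to the internal standard. Label the column as relative abundance for comparison between samples.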